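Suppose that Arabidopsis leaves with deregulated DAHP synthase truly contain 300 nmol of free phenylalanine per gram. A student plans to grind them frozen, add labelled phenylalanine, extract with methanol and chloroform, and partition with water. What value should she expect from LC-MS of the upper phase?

The analyte will share its tube with an abundant, closely related precursor. If handling converts one into the other, the reading includes newly made material. Similarly, PCR can generate an apparently spliced product from unspliced bZIP60 template, probably by miscopying a hairpin.

These leaves can hold roughly 2,000 nmol of arogenate per gram, and about half becomes phenylalanine without buffering. At that level she should expect around 1,300 nmol, over four times the truth. Her labelled standard corrects only for losses.

She should replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10 and resuspend the dried extract in 80% methanol with 1 mM NaOH. Conversion then falls to 1–5%, adding only 20–100 nmol. She must also resolve the compounds by HILIC, because arogenate gives phenylalanine ions inside the spectrometer.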